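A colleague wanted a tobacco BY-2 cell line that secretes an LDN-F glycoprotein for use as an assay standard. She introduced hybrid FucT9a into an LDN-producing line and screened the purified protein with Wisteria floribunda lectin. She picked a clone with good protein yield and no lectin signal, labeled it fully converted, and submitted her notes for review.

The label is premature, since antennae without GalNAc also escape this lectin. In Nicotiana benthamiana, FucT9a yields limited LDN-F and considerable fucosylated terminal GlcNAc, unlike schistosome FucTD or FucTE, which yield mainly LDN-F. The balance in BY-2 cells needs its own measurement.

She should release the glycans with PNGase A and compare mass spectra before and after treatment with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, confirming complete digestion in the parental line. A resistant peak 203 Da below single LDN-F indicates missing GalNAc. Dividing each peak by all remaining glycan signal gives approximate shares for the label.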